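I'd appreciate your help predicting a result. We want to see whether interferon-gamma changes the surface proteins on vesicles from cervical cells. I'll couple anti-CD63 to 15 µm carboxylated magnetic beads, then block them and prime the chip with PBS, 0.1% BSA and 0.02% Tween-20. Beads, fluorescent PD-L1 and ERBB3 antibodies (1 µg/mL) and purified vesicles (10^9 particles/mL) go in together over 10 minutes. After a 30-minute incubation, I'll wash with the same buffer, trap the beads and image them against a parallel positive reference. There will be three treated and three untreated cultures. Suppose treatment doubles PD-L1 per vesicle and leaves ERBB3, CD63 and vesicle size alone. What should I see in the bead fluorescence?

Your signal begins as PD-L1 on a vesicle, which must be labelled, captured and retained through the wash. Since you load equal particle concentrations and CD63 and size are unchanged, both groups should put similar numbers of vesicles on each bead. Uncaptured and CD63-negative vesicles wash away, so you are measuring the CD63-positive population.

Could the label run short? At 1 µg/mL, IgG is about 7 nM, or roughly 4,000 antibodies per vesicle. That should comfortably exceed the PD-L1 present, even counting vesicles that never reach a bead, and purification should remove most soluble competitor. Labelling needn't be complete, because the same fraction should be occupied in both groups.

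Antibodies or vesicles could also stick directly to the beads. Blocking, BSA, Tween and washing should keep this modest, and free antibody would add a similar background to both groups. Background equal to the untreated specific signal would reduce a twofold change to 1.5-fold, but it would have to dominate to hide it. Vesicle-free beads will let you subtract this along with bead autofluorescence, and isotype-coated beads would confirm that capture depends on CD63.

Finally, the wash could strip material. Tween-20 at 0.02% is mild enough that vesicles generally survive it, and small losses should affect both groups alike.

You should see about twice the background-subtracted PD-L1 fluorescence on beads from treated cultures, with ERBB3 essentially unchanged. The raw PD-L1 ratio will be somewhat below two, and normalising both groups to the same positive reference will preserve the comparison.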